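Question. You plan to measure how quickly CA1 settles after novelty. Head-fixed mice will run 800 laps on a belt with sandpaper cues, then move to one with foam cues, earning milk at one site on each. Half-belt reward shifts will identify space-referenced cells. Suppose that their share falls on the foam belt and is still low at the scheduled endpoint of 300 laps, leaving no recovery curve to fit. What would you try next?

Model answer. Fitting a recovery curve assumes that the later condition will settle at the earlier one's value. But an earlier experience can alter the learner, so that the resting value itself moves.

The foam belt is both less practised and second in order. Reading its low spatial share as slow habituation could therefore greatly overestimate how long novelty lasts. A second tactile belt can yield mostly goal-referenced cells even after matched training. Mice may learn to trust the task over the cues, although that is unproven. The evidence is sparse and laboratories get different results, so this possibility needs a direct test.

I would extend foam training to 800 laps and retest, recording about 100 laps before and after the shift. In further mice, I would counterbalance the belts to exclude a texture effect, always taking baseline before the switch. A group kept on its first belt would receive the same schedule of reward moves.

Recovery at 800 laps would support a slowly fading novelty response. If the bias remained on whichever belt came second, and controls stayed near baseline, I would report a history effect over the period tested, without claiming permanence or fitting a recovery time.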